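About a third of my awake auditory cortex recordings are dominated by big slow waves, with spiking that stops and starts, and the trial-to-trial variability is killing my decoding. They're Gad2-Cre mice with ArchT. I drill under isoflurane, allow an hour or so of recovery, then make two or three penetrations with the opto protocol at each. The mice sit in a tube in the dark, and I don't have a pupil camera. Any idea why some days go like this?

My best bet is drowsiness. A comfortable mouse in a dark tube easily drifts into a synchronized state, with slow waves and alternating firing and silence. Leftover anesthesia and the opto protocol are the other candidates, and timing should separate them. Plot 1 to 5 Hz LFP power and the fraction of silent 50 ms population bins across each session, marking penetrations and opto blocks.

- Drowsiness comes and goes, often increasing later on. A gentle air puff or touch should abolish the waves within a second or two, which is your quickest test. Record during their active phase, add dim light, shorten sessions, and give occasional rewards between blocks. If that fails, try a wheel.
- Residual isoflurane should be worst on the first penetration and after longer surgeries, especially if the mouse got cold. Drill the day before and seal with silicone, or allow at least three hours with warmth. Check whether bad days also involved buprenorphine or another sedating drug.
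- Strongly silencing Gad2 cells leaves recurrent excitation unchecked and may make cortex lastingly bursty or epileptiform. Suspect this if sessions start normal, change after opto blocks or light calibration, and show weakened sound responses with bursts or sharp, stereotyped discharges that persist through arousal. If so, stop the light for that day. Next time, start dim and stop at the first clear rise in spontaneous firing, keep pulses to 500 ms or less, and leave 10 seconds or more between them. Results vary between labs, and bright light with ArchT need not cause this, so compare bad days against expression, light dose and especially how much the light raised firing.
- Local injury is likelier if only one penetration is affected or there was bleeding or swelling. Drill in short bouts with saline cooling, insert at about 2 µm/s, and let the probe settle for 20 minutes.

For the next mouse, I'd drill the day before, record ten minutes of baseline plus sound responses before any light, repeat that after each opto run before moving the probe, and add a cheap infrared webcam, since face motion alone tracks arousal well.

Your existing data may be largely recoverable. Exclude anything epileptiform or recorded after a lasting change following the light, including light-off trials, which share the altered state. Then split trials by prestimulus slow-wave power, or give the decoder that and prestimulus firing rate as covariates.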